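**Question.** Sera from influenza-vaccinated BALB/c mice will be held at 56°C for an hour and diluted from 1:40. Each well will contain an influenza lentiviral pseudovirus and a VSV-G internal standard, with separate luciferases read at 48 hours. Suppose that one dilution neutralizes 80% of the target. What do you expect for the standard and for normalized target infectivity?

**Model answer.** Complement might be feared to attack both particles, but the heating inactivates it.

The standard is nevertheless in contact with the test sample, and any reference that a sample reduces will push the corrected value upward. That requires serum active against the control envelope. Ferret sera can have such activity against VSV-G even after heating and receptor-destroying enzyme, so ferret work starts with the RdPro envelope. Losing half the standard would make a true 20% read as 40%.

These sera come from mice, however, and mouse sera have been found to spare both envelopes. VSV-G is a reasonable standard here. Expect it to remain near 100% across the series, normalize as planned, and predict target infectivity of about 20% at that dilution.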